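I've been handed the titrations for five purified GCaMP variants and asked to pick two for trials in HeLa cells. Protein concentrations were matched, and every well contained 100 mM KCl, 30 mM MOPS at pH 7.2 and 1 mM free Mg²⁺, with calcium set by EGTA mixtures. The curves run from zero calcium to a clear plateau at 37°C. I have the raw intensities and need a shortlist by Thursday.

My first question is whether these baselines resemble what the sensors will do in cytosol. They can mislead when the buffer omits magnesium, because millimolar Mg²⁺ can brighten calcium-free GCaMP severalfold while the saturated signal stays put. Even single mutants differ in that sensitivity, so I couldn't count on the error cancelling.

Here, though, every well had 1 mM free Mg²⁺, which is about the cytosolic level. The figure is the free concentration, so chelation is already accounted for. Whatever magnesium does to each baseline and affinity is in these curves, and I can analyse them as they stand.

I'll divide saturated by calcium-free fluorescence to get R, then fit Kd and the Hill coefficient n. Taking resting calcium c as about 100 nM, I'll calculate θ = cⁿ/(Kdⁿ + cⁿ) and rank by maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. I'll also look at the plateau intensities so that I don't choose something too dim to image. The best two go into HeLa cells, side by side, with histamine and ionomycin.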